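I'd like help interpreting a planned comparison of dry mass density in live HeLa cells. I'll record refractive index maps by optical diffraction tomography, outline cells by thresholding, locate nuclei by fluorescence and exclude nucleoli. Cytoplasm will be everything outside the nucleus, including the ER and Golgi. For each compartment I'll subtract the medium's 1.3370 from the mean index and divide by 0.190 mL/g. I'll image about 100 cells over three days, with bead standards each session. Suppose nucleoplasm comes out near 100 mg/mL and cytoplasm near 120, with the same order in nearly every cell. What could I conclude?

Working backwards, I get index excesses of 0.0190 for nucleoplasm and 0.0228 for cytoplasm. Their difference of about 0.004 should be readily measurable in compartment averages.

Could the single conversion factor create that gap? Cytoplasm is richer in membranes, but lipids have a lower refractive increment, roughly 0.14 to 0.17 mL/g, so using 0.190 slightly underestimates its mass. With lipid at a fifth of dry mass, the error is only a few percent. Erasing the gap would require a cytoplasmic increment about 20% higher than the nuclear one, which is implausible for these mixtures.

I also wonder about boundaries. Limited axial resolution blurs thin cytoplasm into the medium, and thresholding can discard its faintest edges. These shift the mean in opposite directions, and I doubt they would produce a consistent 20% excess. Varying the threshold would confirm that.

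I would conclude that, in these HeLa cells, nucleoplasm excluding nucleoli has roughly 15 to 20% lower dry mass density than cytoplasm including its organelles. The ordering is firmer than the absolute values, which are measured relative to the medium. It does not establish that nucleoplasm is less dense than organelle-free cytosol.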